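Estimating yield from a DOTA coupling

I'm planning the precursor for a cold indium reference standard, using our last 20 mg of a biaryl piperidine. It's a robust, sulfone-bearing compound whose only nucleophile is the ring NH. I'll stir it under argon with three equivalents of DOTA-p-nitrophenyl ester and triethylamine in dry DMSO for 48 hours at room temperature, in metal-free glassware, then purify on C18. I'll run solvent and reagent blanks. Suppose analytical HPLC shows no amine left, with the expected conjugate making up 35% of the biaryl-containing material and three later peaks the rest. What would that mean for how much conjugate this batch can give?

Whether 35% is your ceiling depends on what the later peaks are, since the amine is gone and they hold the rest of your material. Degradation of a robust biaryl sulfone at room temperature is unlikely, and with a single NH it cannot be acylated at several sites. Metal complexes could give extra peaks, but metal-free glassware makes it hard to account for 65% that way.

That leaves the reagent. DOTA has four equivalent carboxylic acids, and if the nitrophenyl ester was made by activating unprotected DOTA, it may contain diesters and triesters alongside the monoester. Your amine could couple at one arm while other arms remain esterified. Dry DMSO would preserve those esters, and the products would elute later on C18. Adjacent and opposite ester isomers, plus a doubly esterified conjugate, would plausibly give three peaks. Your blanks would not show them, because they only form when the amine is present.

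The same impurities could also put two biaryl piperidines on one DOTA. Those bis-amides would elute late too, and would be a real loss. However, three equivalents of reagent favour single amide formation, so I would expect leftover esters to account for a good part of the mixture. That matters because mild base converts every such monoamide ester into the conjugate you want, while leaving the tertiary amide intact.

I would read 35% as a provisional floor, before purification losses, with a reasonable chance of recovering substantially more. The assignment is plausible but unproven, and nitrophenyl absorbance may inflate the later peak areas.

Before purifying, treat a tiny aliquot with aqueous carbonate at about pH 10 for an hour or two and compare it with untreated material by LC-MS. Each remaining ester adds 121 Da and should disappear as the product grows. If that happens, hydrolyse the whole batch using metal-free base and then run the column. Keep any late fractions until they are identified.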